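Staining for the early marker Pfs16 is meant to count malaria parasites turning into sexual forms. After a pulse of dihydroartemisinin, however, more may stain without more developing, possibly because the drug activates only some sexual genes.

Fluorescent DNA spots are similarly used to count parasite nuclei. In arrested parasites, several spots may share one undivided nucleus, making division seem complete. Both methods credit an outcome on evidence that falls short of it.

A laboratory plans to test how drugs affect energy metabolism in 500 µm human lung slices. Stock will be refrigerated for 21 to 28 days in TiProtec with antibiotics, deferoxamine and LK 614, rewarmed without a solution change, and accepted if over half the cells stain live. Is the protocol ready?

Acceptance here rests on a prerequisite, which can be met while later requirements fail. An intact membrane, like the marker or the spots, leaves the final outcome untested. Barely active slices would pass and waste the drug series.

Limited donor data identify the additives as a problem, for reasons unproven. These iron chelators cost no activity at day 14, but roughly halve it at day 21 and cut it fivefold at day 28, unnoticed by staining.

The protocol should omit both and accept tissue by function. First compare formulations within donors at days 21 and 28, rewarming for three hours at 37 °C. Assay triplicate punches with Alamar Blue, dividing each blank-corrected signal by the donor's blank-corrected baseline.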